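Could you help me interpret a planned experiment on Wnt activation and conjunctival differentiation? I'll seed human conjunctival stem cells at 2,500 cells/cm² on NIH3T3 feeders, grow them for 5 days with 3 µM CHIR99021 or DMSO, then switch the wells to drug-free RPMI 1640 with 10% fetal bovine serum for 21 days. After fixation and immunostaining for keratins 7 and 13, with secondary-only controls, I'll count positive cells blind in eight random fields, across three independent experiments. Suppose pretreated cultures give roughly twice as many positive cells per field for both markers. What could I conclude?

Let's start with what we're counting. Positive cells per field equals the total cells in that field multiplied by the fraction that are positive. Differentiation concerns the fraction, but Wnt activation can also change the total by altering proliferation and survival.

Now let's put in rough numbers. We seed 2,500 cells/cm². With a 30-hour doubling time, five days gives four doublings, or about 40,000 cells/cm². If CHIR99021 shortens that to 24 hours, we get five doublings and 80,000. So a modest change in growth, or in the number of cells founding colonies, could supply our entire twofold effect before differentiation begins.

Would the next 21 days erase that head start? If both cultures kept dividing, they could reach the same confluent ceiling, roughly 100,000 to 200,000 cells/cm², within a few more doublings. But we're moving them into a medium meant to promote differentiation, with ageing feeders, so growth may well stall first. Even confluence needn't equalise counts, because these cells can pack more tightly and stratify. We can't rely on the controls catching up.

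Let's put the two explanations side by side. A control field has 200 cells, of which 30% are positive, giving 60. A treated field could reach 120 with 200 cells at 60%, or with 400 cells still at 30%. Our readout is identical, and both keratins rising by the same factor is just what extra cells would produce.

We could therefore conclude that pretreatment yields about twice as many keratin 7-positive and keratin 13-positive cells per area, but not that it promotes differentiation. Greater cell number is at least as plausible. To separate the two, we should add a nuclear stain, exclude feeders with a human-specific marker, and report percentages positive at day 26, with total counts at days 5 and 26. Better still, we could replate both groups at equal density on day 5. A higher positive fraction then would support enhanced differentiation capacity.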